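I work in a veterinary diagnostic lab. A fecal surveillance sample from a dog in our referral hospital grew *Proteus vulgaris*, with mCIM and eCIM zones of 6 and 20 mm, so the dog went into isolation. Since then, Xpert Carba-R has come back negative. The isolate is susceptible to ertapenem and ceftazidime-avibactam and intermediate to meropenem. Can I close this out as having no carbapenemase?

**Best answer:** Test the enzyme class directly before you close anything or move the dog. Set up the mCIM again with imipenem in one tube and imipenem-relebactam in another. Include known serine and metallo-β-lactamase (MBL) producers in this and every later assay. Zone recovery with relebactam favors a serine enzyme, whereas an unchanged zone leaves an MBL in play.

Your MICs and PCR were the right start, but they cannot clear the isolate. Carba-R misses the MBL IMP-27, whose producers can have exactly your susceptibility pattern. NG-Test CARBA 5 detects it, though inconsistently.

You cannot call it an MBL yet either. The mCIM suspension is hundreds of times denser than an MIC inoculum, allowing a weak chromosomal class A enzyme to deplete meropenem. EDTA may then mimic enzyme inhibition by holding back the cells. Support for this is scant and concerns SED-1 in *Citrobacter sedlakii*, so finish the workup:

1. Issue both zones as positive, with carbapenemase and class unconfirmed, and continue isolation.
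2. Take growth out of the test. Suspend a 10 µL loopful in 400 µL water with a meropenem disk, both with and without 50 mM EDTA. Incubate for two hours and plate the disks normally. Even the serine control may gain several millimeters, probably because EDTA inhibits the indicator, so set aside the 5 mm rule and see which control yours resembles.
3. Look for synergy between neighboring EDTA and meropenem disks on the isolate's own lawn. Its absence weighs against an MBL.
4. Halve the mCIM inoculum serially, and determine MICs across 5 × 10^5 to 10^8 CFU/mL. Activity lost within a few dilutions suggests an inoculum effect without excluding a carbapenemase.
5. Sequence if the answer is still unclear. Search for IMP variants, GES and IMI, and inspect read depth for extra copies of the chromosomal β-lactamase gene.

These follow-up assays have no validated zone cutoffs, so interpret them together.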